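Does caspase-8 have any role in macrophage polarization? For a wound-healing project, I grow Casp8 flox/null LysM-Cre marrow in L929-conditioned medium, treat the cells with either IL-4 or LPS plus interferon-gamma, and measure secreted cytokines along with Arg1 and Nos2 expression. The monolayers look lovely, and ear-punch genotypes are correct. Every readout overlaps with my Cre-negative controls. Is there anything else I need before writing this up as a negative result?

First run PCR and a caspase-8 immunoblot on the macrophages themselves. An ear punch cannot tell you whether they deleted the gene, and a lovely monolayer may consist of escapers.

A null allele normally helps, but here it may backfire. With only one copy to excise, progenitors may lose caspase-8 while they still need it, leaving undeleted cells to fill the dish. Two floxed copies may delay complete loss until it is survivable. L929 medium also supplies an uncertain amount of M-CSF.

Switch to flox/flox LysM-Cre donors, with Cre-negative flox/flox littermates, and differentiate in 100 ng/mL recombinant M-CSF. Replate on day 6 and polarize on day 7, measuring LDH too because deficient cultures have more background death. This can work without blocking necroptosis. Routine necrostatin-1 or Ripk3 deletion would suppress much of the cytokine phenotype and could hand you another negative.

Success varies among labs, and neither the timing explanation nor the high dose has been tested directly. Make both changes, then verify deletion, yield and macrophage markers in a small batch.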